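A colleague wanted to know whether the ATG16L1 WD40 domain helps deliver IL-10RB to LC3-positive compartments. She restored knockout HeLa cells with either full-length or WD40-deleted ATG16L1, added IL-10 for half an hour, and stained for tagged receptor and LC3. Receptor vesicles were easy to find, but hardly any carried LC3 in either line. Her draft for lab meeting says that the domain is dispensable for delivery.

That conclusion is premature. IL-10RB probably meets LC3 so briefly that IL-10 alone leaves both lines near background. She should pretreat both with bafilomycin A1, trying 75–100 nM for one to two hours, then add IL-10 with the drug still present and score the LC3-positive fraction of receptor vesicles. Expect clear overlap with full-length protein and less with the deletion. Although bafilomycin blocks V-ATPase-driven LC3 lipidation, which also needs the WD40 domain, it reveals this particular readout. Evidence is limited, so she should confirm the timing in her own two lines.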